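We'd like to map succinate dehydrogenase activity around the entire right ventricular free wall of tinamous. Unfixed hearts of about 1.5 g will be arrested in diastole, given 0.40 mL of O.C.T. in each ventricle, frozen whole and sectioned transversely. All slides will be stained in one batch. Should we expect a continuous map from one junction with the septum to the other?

Loss of enzyme activity to fixative is the common worry, and your unfixed tissue escapes it. Continuity depends more on your making ice inside a distended compartment. The core enlarges while the shell loses its flexibility, and a thin shell may part.

Your shell is the very wall you want to map. It can rupture on freezing with only one stroke volume of O.C.T. behind it, probably from that strain, and 0.40 mL is nearer a full end-diastolic volume. Expect a real risk of interrupted maps, with displaced edges and unstained gaps that software could average in as low activity.

You need about a third of what you propose. Stroke volume is estimated as 0.175 × M^1.05 mL, M being heart mass in grams, and half of that keeps the chamber recognisable and its wall in one piece. Try this on spare hearts with your own freezing method, reducing it if any split. If they hold, go ahead with about 0.13 mL per ventricle.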